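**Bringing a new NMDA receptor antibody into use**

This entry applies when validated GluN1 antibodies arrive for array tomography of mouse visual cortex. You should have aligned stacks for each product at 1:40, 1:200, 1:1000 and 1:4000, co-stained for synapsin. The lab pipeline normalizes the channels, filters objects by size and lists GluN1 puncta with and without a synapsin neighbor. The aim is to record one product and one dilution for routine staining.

1. Set each product's dilution where synapse density (paired puncta ÷ imaged volume) remains near its maximum. Diluting a hundredfold can cost roughly half to nine-tenths of detections.
2. Compute synaptic fraction (paired puncta ÷ all GluN1 puncta), but never let a steady value justify further dilution. Paired and unpaired puncta fade together, so inadequate stains still look specific.
3. Select the product mainly by fraction, because it depends little on concentration. Break ties by density.
4. File both curves, because this pattern rests on few dilution series and needs local confirmation.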